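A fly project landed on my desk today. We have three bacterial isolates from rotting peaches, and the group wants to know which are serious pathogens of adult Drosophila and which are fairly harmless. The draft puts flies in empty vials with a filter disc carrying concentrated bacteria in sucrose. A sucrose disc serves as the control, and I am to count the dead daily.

What can a fly drink if it dislikes the disc, or needs extra fluid after gut damage? Only the controls have anything clean, so they cannot reveal the cost of going without. In mosquitoes, that cost can be a few days with a virulent strain and well over a week with a mild one. A fairly harmless isolate could thus look serious. I do not know that flies respond alike, so the design must check.

Every main vial, controls included, will get a sterile water wick, changed daily and placed clear of the disc. I will add no clean sugar to exposed vials. Flies from the same cohort will go into matched vials without the wick for every treatment.

For each isolate, I will subtract median survival without water from that with water, then test the isolate-by-water interaction, allowing for vial and cohort. I will also plate guts from spare vials at 24 to 48 hours and again later. Longer life at similar loads would suggest water stress, whereas lower loads could mean reduced intake or clearance. I will report both conditions separately.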